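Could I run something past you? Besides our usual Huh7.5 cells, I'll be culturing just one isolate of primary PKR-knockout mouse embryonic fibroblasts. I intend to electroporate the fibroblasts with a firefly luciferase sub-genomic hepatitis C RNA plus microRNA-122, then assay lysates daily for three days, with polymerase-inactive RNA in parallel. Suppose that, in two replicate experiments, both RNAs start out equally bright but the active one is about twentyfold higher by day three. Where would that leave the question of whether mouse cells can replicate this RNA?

Equal early brightness shows that the two RNAs were delivered and translated similarly. Their later separation depends on a functional viral polymerase, which is the expected signature of replication. Unequal RNA stability is a poor alternative, since a small inactivating mutation is unlikely to produce a twentyfold gap in two experiments.

If the conclusion nevertheless proved wrong, the step invisible to that control would be the identity of the glowing cells. Stray Huh7.5 cells would also amplify only the active RNA, and repeating with the same stock would repeat the error. They are so permissive that, as a rough estimate, a percent or so of the culture could matter. However, this requires an actual transfer of live cells between cultures, and sharing a laboratory does not make that likely. Primary fibroblasts are passaged only briefly, and established Huh7.5 cells would tend to form recognisable epithelial islands. Nothing described suggests a mix-up. The result also makes biological sense without one, since microRNA-122 supplies a liver factor that fibroblasts lack and PKR loss removes an antiviral restraint. A human-specific PCR would be an inexpensive confirmation, but contamination remains an unlikely explanation.

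Using one isolate limits generalisation, because its permissiveness might partly reflect its genetic background or passage history. That matters for attributing the effect to PKR, but one permissive isolate is enough to show that replication is possible.

The result would therefore support the conclusion that mouse cells can replicate this sub-genomic hepatitis C RNA, at least transiently, in PKR-knockout fibroblasts supplied with microRNA-122. It would leave open whether either modification is required, and whether mouse cells support viral entry or particle production.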